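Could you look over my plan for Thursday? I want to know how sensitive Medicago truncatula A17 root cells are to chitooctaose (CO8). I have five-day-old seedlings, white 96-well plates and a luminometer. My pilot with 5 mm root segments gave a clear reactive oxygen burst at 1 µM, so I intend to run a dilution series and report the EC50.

Protect the CO8 while you measure. Medicago root chitinases can destroy about half of it within 10 minutes, so a plain dilution series makes the cells look less sensitive. Rinsing is unreliable because the tissue keeps secreting enzymes.

1. Rest the segments overnight in 200 µL water per well.
2. Pretreat half the wells for 30 minutes with 1 mM acetazolamide, a chitinase inhibitor. Confirm that it dissolves, and match pH and DMSO, ideally 0.1%, across all wells.
3. Replace the liquid with 200 µL containing CO8 (0.1 nM to 10 µM), 20 µM luminol and 10 µg/mL horseradish peroxidase. **Include 1 mM acetazolamide again in the pretreated wells**, because protection must continue during exposure.
4. Record immediately for 40 minutes, subtract each series' own CO8-free blank, and fit sigmoid curves with separate maxima.

Expect a stronger burst with inhibitor. The size of any ROS EC50 shift is not established, so report both values. The inhibited one should better reflect cellular sensitivity, although protection is incomplete. Acetazolamide also inhibits carbonic anhydrases, so check for side effects using flg22 and tissue-free peroxide luminescence.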